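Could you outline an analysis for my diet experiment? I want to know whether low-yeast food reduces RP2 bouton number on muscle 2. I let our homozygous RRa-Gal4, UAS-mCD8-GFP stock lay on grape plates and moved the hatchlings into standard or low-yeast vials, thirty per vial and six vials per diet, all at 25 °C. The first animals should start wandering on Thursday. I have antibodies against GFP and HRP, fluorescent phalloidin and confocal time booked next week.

The natural first move is to fillet the larvae, find the GFP-positive terminal on muscle 2 and count its boutons. That is the right approach here.

RRa-Gal4 can cause trouble after an outcross, because third instars with one driver-GFP chromosome tend to show only aCC. Your animals come straight from the homozygous stock, so both diet groups have the two copies expected to label RP2 as well. Go ahead as planned.

1. Collect wandering third instars from every vial. Match them by stage, since low-yeast food may delay development, and balance the sexes between groups.
2. Dissect and fix both groups in the same way, stretching the fillets consistently. Process them side by side whenever their timing allows.
3. Stain for GFP and HRP, add phalloidin, and code the slides to hide the diet.
4. On the first preparations, confirm that RP2 lies posterior to aCC in the nerve cord and note the fraction of hemisegments with a green terminal on muscle 2. Labs differ in the patterns they report for this driver, so this routine look is worthwhile.
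5. Take confocal stacks of muscle 2 in the same abdominal segments in every animal, such as A3 and A4, with fixed settings.
6. Count boutons traceable to the labeled RP2 axon. HRP also reveals other inputs, which should stay out of the count.
7. Measure muscle area from the phalloidin channel. Report both raw and area-adjusted counts, because underfed larvae may have smaller muscles.
8. Compare diets with a mixed model that nests larvae within vials, or simply compare vial means. Give the difference with its confidence interval.

A lower count on low-yeast food can then be read in the ordinary way, as an effect of diet, with muscle area showing whether it tracks overall growth.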